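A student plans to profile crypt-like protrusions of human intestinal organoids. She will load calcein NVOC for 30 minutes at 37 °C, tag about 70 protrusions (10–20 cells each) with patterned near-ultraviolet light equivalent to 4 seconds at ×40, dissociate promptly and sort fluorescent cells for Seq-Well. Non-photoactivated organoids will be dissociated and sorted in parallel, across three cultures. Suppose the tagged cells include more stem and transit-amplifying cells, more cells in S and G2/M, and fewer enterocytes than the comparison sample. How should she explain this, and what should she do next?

Let's begin with what we actually measure. The sorter sees calcein uncaged by light and retained in intact cells, and Seq-Well then reads their RNA. Only the tagged sample was illuminated, so could the light have created the difference? Near-ultraviolet exposure can induce stress transcripts, and DNA damage can hold cells in S or G2. But we are giving seconds of light and dissociating promptly. Accumulating cells at a checkpoint takes hours, and turning enterocytes into cells with a coordinated stem programme would take longer still. We might see some immediate early transcripts, but those wouldn't explain this pattern.

Could the gate be picking up something else? Autofluorescence, spontaneous uncaging or stray light could admit cells from outside the protrusions, which matters when we have only about 700 to 1,400 targets. Yet those cells would mostly pull our sample towards the whole-organoid mixture. To invent the enrichment, background would have to be both abundant and selective for progenitors, which is unlikely. Dye-loaded, unilluminated organoids let us set that gate directly.

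Now suppose protrusions were no different from the rest. With both samples dissociated and sorted alike, we would expect similar proportions, including similar losses of fragile enterocytes. Instead, lineage and cell cycle shift together, just as crypt biology predicts.

So she should explain the result as real spatial organisation: the protrusions are crypt-like proliferative zones, enriched for stem and transit-amplifying cells, while enterocytes lie mainly elsewhere. The extra S and G2/M cells probably follow largely from that composition. Next, we would confirm the location in intact organoids with LGR5 or OLFM4, EdU or Ki-67, and an enterocyte marker such as FABP1. She can then compare expression within each cell type to ask whether position matters beyond composition.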